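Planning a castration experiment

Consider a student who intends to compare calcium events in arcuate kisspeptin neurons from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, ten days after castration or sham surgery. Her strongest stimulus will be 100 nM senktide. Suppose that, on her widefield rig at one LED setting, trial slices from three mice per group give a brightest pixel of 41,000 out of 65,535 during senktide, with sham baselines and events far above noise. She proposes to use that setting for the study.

Her proposal is sound. The concern in such comparisons is that gonadectomy raises the resting fluorescence of these neurons severalfold, even though a constitutive promoter drives the indicator. It also strengthens their response to senktide. On some rigs, enough light for sham tissue may push castrated tissue to the top of the camera's range, while a level safe for castrated tissue may leave shams too faint. When that happens, illumination is adjusted for each slice to bring baselines to a similar, low level.

Here the trial slices meet both conditions for a single setting. The brightest pixel under the strongest stimulus uses less than two thirds of the range, and the dimmer group is easy to measure. Whatever produces the extra brightness, the camera accommodates it.

Changing the light between slices would add unequal light exposure without rescuing any signal. A fixed setting also allows resting fluorescence to be compared directly. She should keep her LED power, exposure and gain, express events as (F − F0)/F0 with F0 as the resting fluorescence, and begin the study.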